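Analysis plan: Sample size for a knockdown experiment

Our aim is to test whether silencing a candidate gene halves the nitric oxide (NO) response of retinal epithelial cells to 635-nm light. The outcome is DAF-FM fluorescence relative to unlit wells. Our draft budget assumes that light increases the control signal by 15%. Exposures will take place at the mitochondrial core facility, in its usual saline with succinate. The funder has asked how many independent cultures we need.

These readings arise as dye accumulates signal in cells whose only external fuel comes from the exposure buffer. That fuel can set the response's direction. A 15% increase is reasonable with pyruvate, but succinate may give a decrease of about a fifth, and no substrate may give nothing. Our draft could therefore budget for an increase that never occurs.

We will default to Dulbecco's phosphate-buffered saline with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate at 37°C. Because these expectations come from just one line, wavelength and probe, we will first pilot pyruvate, succinate and no substrate together, with matched foil-covered shams, an NO scavenger and illuminated cell-free dye. Readings over several hours will fix the primary time point.

Each culture's response will be 100 × (exposed − sham)/sham, reported with raw fluorescence. For 80% power at two-sided 5% significance, we need approximately 16s²/d² cultures per group. Here s is the between-culture standard deviation of the response and d is half the mean control response. Both will come exclusively from the buffer finally used.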